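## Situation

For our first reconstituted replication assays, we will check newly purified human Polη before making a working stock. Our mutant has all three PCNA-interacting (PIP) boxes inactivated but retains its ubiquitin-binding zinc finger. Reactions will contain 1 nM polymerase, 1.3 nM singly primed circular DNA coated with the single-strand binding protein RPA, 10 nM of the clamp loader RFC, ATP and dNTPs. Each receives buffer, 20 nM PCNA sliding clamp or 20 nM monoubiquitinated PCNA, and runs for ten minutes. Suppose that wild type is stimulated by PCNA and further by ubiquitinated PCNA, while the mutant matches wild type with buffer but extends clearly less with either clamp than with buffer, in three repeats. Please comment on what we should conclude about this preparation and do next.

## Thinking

The tempting expectation is that a polymerase unable to bind PCNA should ignore it, making any drop below buffer a sign of a faulty preparation. That assumes a loaded clamp leaves the primer end just as accessible as before, which has not been measured here.

Suppose it does not. RFC is present at roughly eight times the template concentration, and with ATP and PCNA it assembles at the very junction the polymerase needs. The clamp, or a loader and clamp complex, can linger there or repeatedly return. Wild type can use its PIP boxes to gain access and hold on, whereas the mutant, at only 1 nM, meets the obstruction without that benefit. Inhibition follows naturally, although these data would not identify which complex causes it.

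A largely misfolded or inactive preparation fits less well, because the mutant matches wild type with buffer. A contaminating nuclease or general polymerase inhibitor should also show up in that reaction. Something harmful in the clamp stocks would have to occur in both while still allowing them to stimulate wild type. A contaminant peculiar to the mutant preparation and active only with a clamp is conceivable, but it adds an unknown to explain what the known components already can.

Should the retained zinc finger have rescued activity with ubiquitinated PCNA? From what I know of this domain, it binds ubiquitin weakly, with micromolar affinity, and normally cooperates with the PIP contacts. At nanomolar concentrations it need not recruit the polymerase alone. Lack of rescue therefore does not show that the finger is damaged, though this assay does not establish that it works either. The further stimulation of wild type shows that the ubiquitinated clamp is functional.

I am fairly confident that you have a catalytically sound preparation behaving as a PIP-deficient polymerase can under these conditions. Make the working stock and proceed without repurifying, recording the result as normal basal synthesis with loss of clamp stimulation and net inhibition by either clamp.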